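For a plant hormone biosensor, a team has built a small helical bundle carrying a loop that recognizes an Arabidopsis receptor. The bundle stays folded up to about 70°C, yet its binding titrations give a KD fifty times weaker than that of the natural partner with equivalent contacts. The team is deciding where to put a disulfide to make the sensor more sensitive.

If a fraction f of free bundles presents the loop correctly, the receptor experiences f times their concentration. Hence measured KD = intrinsic KD/f. Splayed helices still look folded, so heat resistance leaves f unknown. Raising f from, say, 0.02 to 0.5 would tighten binding twenty-fivefold, and stiff helices could transmit that correction from far away.

Therefore, test a scaffold-only disulfide joining the far ends of the loop-bearing helices alongside pairs near the loop, and titrate each beside the parent. The distant pair can win, though evidence is too sparse to say how often.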